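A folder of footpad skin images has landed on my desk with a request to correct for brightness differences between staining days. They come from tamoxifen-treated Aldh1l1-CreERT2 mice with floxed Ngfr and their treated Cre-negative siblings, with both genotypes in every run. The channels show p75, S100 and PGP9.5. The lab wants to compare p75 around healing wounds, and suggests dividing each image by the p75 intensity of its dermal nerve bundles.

That denominator may depend on genotype. Schwann cells make p75, and Aldh1l1-CreERT2 can lower a floxed protein in tongue nerves. If it does so in skin, dividing by nerve intensity will inflate every Cre-positive wound value. I will instead scale each run to its Cre-negative animals.

Skin activity is unproven, since the support comes from one protein in tongue. To check, I will outline bundles with PGP9.5, measure background-corrected p75 inside the S100 mask, and compare one average per mouse across genotypes. I will also request Aldh1l1/S100 co-staining and, ideally, reporter counts among SOX10-positive nerve cells.

Any drop will probably be partial because axons carry p75 too. The fraction lost is about f × r × (1 − 2^(−t/h)), where f is the glial share, r the fraction of glia losing both copies, t the time since deletion and h the half-life. If I see none, I will check brain induction and nerve recombination before trusting it. A wound difference alone will not implicate astrocytes.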